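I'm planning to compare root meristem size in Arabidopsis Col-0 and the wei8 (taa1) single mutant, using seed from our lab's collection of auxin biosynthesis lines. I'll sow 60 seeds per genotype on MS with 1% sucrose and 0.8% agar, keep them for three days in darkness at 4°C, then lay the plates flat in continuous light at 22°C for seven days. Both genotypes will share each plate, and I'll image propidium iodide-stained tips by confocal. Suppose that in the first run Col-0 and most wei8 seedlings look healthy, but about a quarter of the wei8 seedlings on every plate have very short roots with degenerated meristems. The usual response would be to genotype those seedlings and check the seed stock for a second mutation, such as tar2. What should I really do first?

The thing to settle is whether your growth conditions could produce this in a true single mutant, because that would send you somewhere other than the seed stock.

Flat plates are the first candidate. Roots grow into the agar or along the plastic, and the impedance, together with any trapped ethylene, can shorten them. But Col-0 shares those plates and looks healthy, and wei8 roots are, if anything, less sensitive to ethylene. Could reduced auxin synthesis leave wei8 vulnerable to a stress that Col-0 tolerates? In principle it could, but I would expect a graded shift across the genotype, whereas you describe mostly healthy seedlings and a distinct class with collapsed meristems. Sucrose, continuous light and three days of stratification are all routine, and a bad batch or dry patch would not explain the same fraction of one genotype on every plate.

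Old or damaged seed could affect just one stock, though that tends to give poor germination and assorted abnormalities. Propidium iodide or mounting damage can make a tip look dead, but cannot make the root short beforehand.

That leaves the genetic explanation, which fits well. Loss of TAA1 alone is mild because TAR2 overlaps with it, while strong wei8 tar2 double mutants have very short roots whose meristems differentiate and are lost. Those doubles are sterile, so they are normally maintained as plants homozygous for wei8 and heterozygous for tar2, which give a quarter double mutants on selfing. A collection of auxin biosynthesis lines is just where such a stock could be mistaken for the single mutant. About 15 affected seedlings out of 60 does not identify the gene, but the ratio, phenotype and source all agree.

So the usual response is the right one, and I am fairly confident it will find tar2. Genotype the affected seedlings and some healthy siblings for wei8 and for the tar2 alleles your lab holds, and check the stock's records. If the stock is segregating, take your meristem measurements from a verified wei8 line that is wild type at TAR2, since about two thirds of the healthy siblings would be carriers.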